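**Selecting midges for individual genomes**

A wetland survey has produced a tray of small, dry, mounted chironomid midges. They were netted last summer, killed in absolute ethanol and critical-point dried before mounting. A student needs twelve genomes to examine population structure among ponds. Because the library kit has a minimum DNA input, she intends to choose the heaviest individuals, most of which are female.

Her choice is reasonable. Among tiny insects air-dried a century or more ago, smaller bodies can give the better genomes, perhaps because larger ones rot longer while drying. Findings on that point are inconsistent. These midges look similar, but ethanol and critical-point drying removed their water promptly, so the concern does not apply. She should take the heavier specimens, quantify the extracts and keep an ordinary reserve. A shallow run, with insert length and duplication compared across body sizes, will check the choice before she pays for full coverage.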